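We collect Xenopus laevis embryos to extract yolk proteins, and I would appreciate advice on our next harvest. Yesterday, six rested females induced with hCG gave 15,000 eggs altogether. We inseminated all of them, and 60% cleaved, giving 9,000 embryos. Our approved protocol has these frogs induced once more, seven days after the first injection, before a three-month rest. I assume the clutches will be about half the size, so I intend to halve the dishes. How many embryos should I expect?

Keep all your dishes, because you should get about 15,000 eggs again. One ovulation does not noticeably limit the next a week later. Fertilisability is more likely to suffer, so plan on 0.65 × 60%, or 39% cleavage. That gives roughly 5,900 embryos. To reach 9,000, keep the same dishes per frog and add about three rested females, allowing for variable clutches. The cleavage drop is less firmly established than the unchanged yield, so check it over several cycles, alongside rested females fertilised with the same sperm that day.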